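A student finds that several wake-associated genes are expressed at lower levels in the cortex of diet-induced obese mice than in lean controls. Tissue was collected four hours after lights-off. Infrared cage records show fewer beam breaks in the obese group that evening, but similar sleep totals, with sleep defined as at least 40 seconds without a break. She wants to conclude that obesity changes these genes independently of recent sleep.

That conclusion would dismiss sleep as an explanation using a score that can hide the very difference in question.

**1. Why do the matching totals fail to support her claim?**

Obese mice typically sleep an hour or two more daily by EEG, notably during darkness. Beam scoring can erase this excess, so extra sleep could still explain the expression pattern.

**2. Would changing the cutoff or adjusting for counts rescue it?**

Neither would. Cutoffs of 20, 30 and 50 seconds also fail, and diet can shift sleep without shifting movement to match. She should report each mouse's counts as locomotor activity, by phase and two-hour bin, and leave sleep unresolved.

**3. What should precede the next tissue collection?**

She should record EEG/EMG in both groups, confirm that weight gain continues, and use measured sleep in her expression analysis. Evidence on the scoring failure is limited to male C57BL/6J mice and supplies no correction for her old samples. Simultaneous beam and EEG recordings would show how large the error is in her setup.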